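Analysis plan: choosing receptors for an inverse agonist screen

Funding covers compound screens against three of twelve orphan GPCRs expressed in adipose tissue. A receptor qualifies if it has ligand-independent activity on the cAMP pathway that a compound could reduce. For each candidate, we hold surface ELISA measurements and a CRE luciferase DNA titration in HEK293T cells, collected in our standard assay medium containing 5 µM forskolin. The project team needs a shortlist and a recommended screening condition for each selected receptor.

The conventional analysis would rank candidates by their departure from empty vector and drop the flat ones. That could discard a receptor with two activities worth screening. CRE output reflects Gs stimulation net of Gi inhibition, and both grow with receptor dose, so they can offset each other despite good expression, precise replicates and spare reporter range. Selection will therefore follow these steps.

1. We will measure a forskolin dose-response in every cell line used, because the same concentration can give different backgrounds in different lines.

2. We will repeat the titrations at zero, submaximal and high forskolin, provisionally 0, 5 and 50 µM. This is the essential addition, since a low background favors seeing Gs and a high one favors Gi. Fold response will equal receptor luminescence divided by empty-vector luminescence, matched for line, total DNA and treatment.

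3. We will apply pertussis toxin at submaximal forskolin. An upward shift will support Gi/o coupling, and a dose-dependent climb above treated vector will support Gs. Gz would escape this block.

4. We will compare Gαs/olf knockout and parental cells, taking lost stimulation as support for Gs and new suppression as support for Gi. The knockout may lose most of its forskolin response. If so, we will restore it with C-terminally truncated Gαs that cannot couple to receptors.

5. Known constitutive Gs and Gi receptors will validate both interventions. A reduced acceptor/donor ratio in G-protein dissociation BRET will confirm each assignment. Reversal with forskolin has limited precedent and will not suffice alone.

Candidates will be ranked by their largest reproducible, confirmed response and screened under the condition that produced it. Dual couplers will be screened with one pathway disabled, since a compound reducing both could otherwise look inert. Only candidates flat throughout, with working controls, will be dropped for lack of detectable Gs or Gi activity. The ranking will not establish coupling in adipose tissue.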